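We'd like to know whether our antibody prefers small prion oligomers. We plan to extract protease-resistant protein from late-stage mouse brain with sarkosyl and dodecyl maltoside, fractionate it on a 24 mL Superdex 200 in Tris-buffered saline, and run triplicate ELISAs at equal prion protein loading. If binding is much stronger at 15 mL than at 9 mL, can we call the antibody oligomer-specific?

Your argument uses order of elution as a ladder of sizes, for adhesive material entering a buffer with nothing to keep it off the beads. Wherever attraction to the packing competes with sieving, a late fraction may simply contain whatever was held longest.

Detergent-treated prions can emerge around BSA while being far larger, apparently because they stay bound until the sample's micelles reach them. Both your fractions could then contain large multimers, with the later one also rich in detergent. Stronger binding might reflect that detergent's effect on the assay, and you would be claiming specificity for oligomers that were scarcely present. Small forms can predominate early in infection, but late-stage particles are mostly hundreds of kilodaltons to megadaltons.

Reports of this behaviour are mixed, so find out whether your strain shows it. Label the fractions by volume only, and repeat the run with both detergents in the buffer. Movement toward the void would suggest adsorption, and needn't mean reassembly. Don't rely on light scattering, which may mostly measure micelles. Instead, sediment the load and both fractions through iodixanol velocity gradients beside monomer and size standards, including a gradient with detergent. Claim a size preference only if binding follows sizes established that way, with detergent matched across the ELISA wells.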